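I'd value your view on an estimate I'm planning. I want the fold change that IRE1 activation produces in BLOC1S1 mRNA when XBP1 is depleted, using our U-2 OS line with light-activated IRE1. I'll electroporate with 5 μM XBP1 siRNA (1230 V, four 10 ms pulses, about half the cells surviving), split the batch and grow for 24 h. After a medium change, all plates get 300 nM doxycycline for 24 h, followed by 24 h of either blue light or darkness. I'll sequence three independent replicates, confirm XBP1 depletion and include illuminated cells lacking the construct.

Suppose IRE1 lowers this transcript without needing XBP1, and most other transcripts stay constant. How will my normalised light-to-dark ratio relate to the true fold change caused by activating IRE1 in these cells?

We start with one electroporated batch, of which half dies. Those cells mostly leave with the medium change, taking their RNA with them, and the survivors supply both arms. Could the pulses or siRNA stress them enough to distort our ratio? Shared effects on expression cancel, so the stress would have to keep IRE1 substantially active in the dark, or alter its response to light. Illumination begins 48 h after electroporation and we harvest at 72 h, by which time acute stress should have largely faded. Any cells with incomplete knockdown still lower BLOC1S1, since we are supposing that XBP1 isn't needed.

Now we follow the transcript. Both arms get doxycycline and make the construct, but light clusters and activates it. IRE1 cuts BLOC1S1 mRNA, leaving fragments with unprotected ends. If these lingered, we could extract and count them as though they were intact message, understating the drop. They would need lifetimes approaching that of the intact transcript to matter much, whereas exonucleases normally clear such pieces quickly. After 24 h, we should mostly be counting surviving full-length mRNA.

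That RNA then becomes a library. Losses related to length or sequence affect the same transcript similarly in both arms, so they divide out. Because most other transcripts stay constant, normalisation has a sound reference, and losing BLOC1S1 frees a negligible share of reads.

Finally, could light itself lower the transcript? It would need to rival direct cleavage by IRE1 to change our reading. That is unlikely at tolerated illumination, and our cells lacking the construct would reveal it.

So we should expect the normalised light-to-dark ratio to be below one and to approximate the true fold change, with no substantial built-in bias. If activation leaves a quarter of the mRNA, we should read about 0.25. That estimates the change in abundance after 24 h of activation in these XBP1-depleted cells.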